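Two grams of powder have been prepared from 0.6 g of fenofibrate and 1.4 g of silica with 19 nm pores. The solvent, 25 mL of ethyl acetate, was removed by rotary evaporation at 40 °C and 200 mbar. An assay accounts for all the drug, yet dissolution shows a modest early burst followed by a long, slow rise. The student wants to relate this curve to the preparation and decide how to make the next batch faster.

Boil off the ethyl acetate at atmospheric pressure, 77 °C, and withhold vacuum until no liquid is visible.

To see why, treat the curve as the sum of fast release from adsorbed amorphous drug and slow release from crystals. During evaporation, let M be the drug mass still dissolved and S(T) its solubility. Crystallization becomes possible when the solvent volume falls below M/S(T). Since S rises with temperature, a hot solution reaches this threshold later, allowing more drug into the pores first. The temperature of a boiling liquid is fixed by pressure, so heating the bath at 200 mbar cannot deliver that benefit. Temperature therefore comes before any cut in loading.

Use the same amounts, rotating at about 50 rpm with the apparatus vented. Finish below 10 mbar for 30 minutes and measure remaining solvent.

This mechanism is inferred, so test both powders by diffraction, calorimetry and two-hour non-sink dissolution. Average the squared differences in percent released to obtain D, then compute f2 = 50 log10[100/√(1 + D)]. Values under 50 indicate different curves.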